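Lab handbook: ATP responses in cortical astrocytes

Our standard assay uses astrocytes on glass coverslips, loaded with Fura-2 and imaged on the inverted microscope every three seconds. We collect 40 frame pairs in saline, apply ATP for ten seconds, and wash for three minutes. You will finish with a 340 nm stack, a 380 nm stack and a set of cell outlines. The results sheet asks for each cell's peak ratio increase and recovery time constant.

The usual shortcut is to subtract one resting value and trust the ratio to cancel fading. However, the channels can fade unequally, making recovery look too fast or too slow.

1. Align the stacks, remove background and average the ratio across all outlines. Pooling makes a shallow trend measurable.

2. Fit D(t) = a·exp(−bt) to the 40 saline frames, permitting a rise or fall. Never add the late wash frames, because calcium is often still elevated and you would remove real signal. Flag baselines containing spontaneous waves, which make this fit untrustworthy.

3. Extend D through the wash and multiply each cell's trace by D(0)/D(t). Fading scales the ratio, so rescaling undoes it.

4. Subtract each cell's corrected saline mean, omitting points beyond two standard deviations so that stray values do not shift zero.

5. Record the peak A at tp, and fit A·exp[−(t − tp)/τ] for the time constant τ. Examine the residuals, since recovery is only roughly exponential.

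6. Verify that nonresponding astrocytes are flat through the last frame, as this tests the projection.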